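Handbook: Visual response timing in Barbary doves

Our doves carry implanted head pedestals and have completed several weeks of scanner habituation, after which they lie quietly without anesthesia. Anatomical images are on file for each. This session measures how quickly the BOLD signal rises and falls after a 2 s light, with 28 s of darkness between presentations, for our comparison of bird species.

A quick average could make doves look weakly responsive when they were merely asleep. Habituated pigeons doze during passive viewing, and small drinks help prevent it. That is practical experience from another species, so pilot it with an eye camera.

1. Remove water overnight, provided veterinary and ethical review approve that duration for doves. Thirst gives the bird a reason to attend.
2. Clamp the pedestal, leave the lower jaw free, and confirm drinking from a cup at the beak tip. A rigidly held skull should barely move, which you can verify from motion estimates.
3. During every light, pump in a sip and withdraw it after 1 s. Adjust the pigeon volume, 0.2 ml, for body size. Require no response, since the aim is wakefulness.
4. Record the jaw with a piezoelectric sensor. Missed drinks warn of sleep or satiety.
5. Analyze the entopallium, a primary visual area, because rewarded cues recruit many other regions. Report the result as light plus water.
6. Return free water immediately afterward so the bird rehydrates.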